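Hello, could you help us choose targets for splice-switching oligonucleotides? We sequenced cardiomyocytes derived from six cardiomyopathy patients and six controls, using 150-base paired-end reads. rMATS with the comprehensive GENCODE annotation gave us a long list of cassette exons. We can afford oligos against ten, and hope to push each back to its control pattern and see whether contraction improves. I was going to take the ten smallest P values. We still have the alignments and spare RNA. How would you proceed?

Before ordering, establish that your cells make both forms of each target. An oligo cannot restore a balance between two isoforms if one was never there.

rMATS constructs events from the annotation, and yours includes many isoforms that cardiomyocytes don't express. These can make the significant list much longer, contributing both real events and structures absent from your cultures. The false ones probably pick up changing reads from overlapping transcripts, though that hasn't been demonstrated. They can have excellent P values, so your top ten are not automatically safe. Here is my plan.

1. Prepare an annotation of isoforms supported in either patients or controls. Be generous, because heavy pruning loses real targets. Rerun rMATS on the existing alignments, so that mapping stays constant.
2. Pair up the two outputs by coordinates, allowing for reversed path labels. Mark events that appear only with the comprehensive annotation. They deserve scrutiny, but some could be your best targets.
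3. Spend most of your effort checking inclusion and skipping separately for every candidate. Ideally, find each entire path in long reads or independent cardiomyocyte evidence. Otherwise, require split reads into the exon, out of it, and across the skip. Get individual junction counts from the alignments, since a large inclusion total can come entirely from one side. Combine patients and controls here, or you will reject disease-specific forms.
4. Calculate unsupported calls over all significant calls for both runs, at several minimum read counts. These checks aren't a validated filter, and the evidence behind them comes from synthetic genes, so you need your own estimate.
5. If you want a second opinion, try EventPointer BAM, which builds its graph mainly from alignments. Don't assume that any tool with de novo detection is immune.
6. Rank the supported events, then run RT-PCR on your spare RNA with primers in the flanking exons. Order oligos for ten that show both products across the samples and the expected shift.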